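Versican, a large molecule in artery walls, carries charged sugar chains that grip a purification column. Fragments cut from one end lack the chains and come off early. An analyst who saves only the tightly bound material therefore underestimates that end.

In infected leaves, pathogen proteins associated with the plant's uptake compartments are recovered mostly from a medium-speed centrifuge pellet, probably because those compartments are fairly large. Treating that spin as mere cleanup wastes most of the signal. Each time, the evidence travels with an unpromising fraction.

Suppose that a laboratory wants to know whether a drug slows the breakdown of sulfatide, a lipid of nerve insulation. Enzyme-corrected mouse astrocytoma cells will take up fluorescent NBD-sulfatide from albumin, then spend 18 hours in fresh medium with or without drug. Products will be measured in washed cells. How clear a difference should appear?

Here too, one fraction must speak for everything, which fails if the molecules of interest gather elsewhere. The spent medium matches the early column fraction and the neglected pellet, because these cells happen to release most of their fluorescent products. Even untreated cells will look sluggish, leaving little signal for a drug to reduce, and real inhibition could be missed.

The laboratory should measure turnover in that medium, trapping its lipids on a C18 column and separating them by thin-layer chromatography. It should also borrow a DNA delivery reagent. FuGENE HD loads three to four times as much as albumin in the uncorrected line, probably by binding sulfatide's negative charge. Each 35 mm dish needs 5 nmol of lipid, dissolved in 1.5 µL methanol and mixed with 1.5 µL reagent.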